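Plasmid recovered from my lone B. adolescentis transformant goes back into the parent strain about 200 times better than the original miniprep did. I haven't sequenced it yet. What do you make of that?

Most likely the plasmid has picked up your strain's own methylation and now escapes its restriction systems. A 200-fold gain is quite typical of that, and it would explain why you originally got just one colony.

The main alternative is that you selected a plasmid variant, such as a deletion that removes restriction sites or a toxic insert, or a mutation that improves replication or marker expression. A lone transformant makes that worth checking. Differences in DNA quality or competent cells could contribute, but are less likely to explain the whole effect. Because you went back into the parent, a permissive mutation in the transformant's chromosome doesn't explain it.

Here is how I would separate these.

1. Freeze the transformant and save some of the recovered DNA. Send both plasmid preps for whole-plasmid sequencing, which will reveal mutations and rearrangements, although a standard report won't show methylation.

2. Put the recovered plasmid through the original E. coli strain and miniprep two or three clones. This resets the methylation while keeping any sequence changes.

3. Electroporate the original, recovered and repassaged plasmids into one batch of parent cells, with a no-DNA control. Match amounts by the plasmid band on a gel, since chromosomal DNA inflates readings from Bifidobacterium preps, and confirm a few colonies by PCR.

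If the advantage disappears after E. coli, methylation is the explanation. If it persists and the sequence has changed, you have a better variant, which could be your new backbone provided the parts you need are intact. If all three work well, suspect the earlier cells or conditions.

For this construct, simply keep using DNA from your own strain. Don't count on the same benefit from another B. adolescentis, since methylation patterns differ within a species and a mismatched one can be worse than none. For new constructs, first try a dam/dcm-deficient E. coli, which helps if your strain attacks E. coli methylation. If that does little, get a PacBio or nanopore methylome of the parent, then remove the recognized motifs from your vector, express the matching methyltransferases in your cloning strain, or make a donor by inactivating the parent's restriction endonucleases while keeping its methylation intact.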